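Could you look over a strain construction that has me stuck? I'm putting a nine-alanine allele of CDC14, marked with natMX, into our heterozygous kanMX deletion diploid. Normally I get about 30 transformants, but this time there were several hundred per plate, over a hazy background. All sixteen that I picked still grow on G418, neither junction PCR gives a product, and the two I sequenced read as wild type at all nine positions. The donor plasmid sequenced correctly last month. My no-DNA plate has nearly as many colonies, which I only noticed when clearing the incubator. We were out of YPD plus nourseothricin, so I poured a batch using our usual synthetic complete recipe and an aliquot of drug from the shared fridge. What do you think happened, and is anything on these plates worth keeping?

Your selection almost certainly failed. The ammonium sulfate in standard synthetic complete greatly weakens nourseothricin, so untransformed cells grew, which explains the haze, the no-DNA colonies and the wild-type reads. Bad drug is the runner-up.

1. Pour YPD with 100 µg/ml fresh nourseothricin, added at about 55°C. For synthetic medium, use ammonium-free nitrogen base with 1 g/l monosodium glutamate.
2. Streak the parent and a known natMX strain on these and on YPD with the shared aliquot. Parental growth only with that aliquot implicates the drug.
3. Discard the sixteen, but replica plate the originals onto good plates, since your usual 30 transformants may be hiding there. Restreak survivors, look for G418 sensitivity, then check both junctions and all nine sites.

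If nothing survives, retransform with three to four hours of YPD recovery before plating.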